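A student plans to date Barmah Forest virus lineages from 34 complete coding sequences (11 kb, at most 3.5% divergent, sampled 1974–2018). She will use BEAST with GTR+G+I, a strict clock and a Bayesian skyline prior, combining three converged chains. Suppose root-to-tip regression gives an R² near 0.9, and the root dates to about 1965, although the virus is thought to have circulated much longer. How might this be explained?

The date of about 1965 marks the most recent common ancestor of the 34 sampled viruses, which can be far younger than the virus itself. The simplest explanation is lineage turnover: older lineages died out or were never sampled, and all of these isolates descend from one that was circulating in the 1960s.

Such turnover is expected in a mosquito-borne virus. Transmission contracts during dry or cold periods and expands in outbreaks, so chance or a fitness advantage can let one lineage replace others. Extinct branches leave no trace in a tree of survivors.

Could repeated substitutions at the same sites have hidden a much older root? That matters for deeply diverged viruses, but at no more than 3.5% divergence, multiple hits are few and the substitution model corrects for them. The R² near 0.9 across 44 years also supports clocklike change, and the root lies only nine years before the oldest sample, so little extrapolation is involved.

She should report 1965, with its 95% credible interval, as the age of the sampled diversity.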